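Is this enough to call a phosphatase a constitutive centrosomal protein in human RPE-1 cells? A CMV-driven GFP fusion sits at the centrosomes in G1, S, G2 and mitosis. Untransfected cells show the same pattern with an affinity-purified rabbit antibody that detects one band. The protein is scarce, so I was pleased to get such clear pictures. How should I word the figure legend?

Describe both observations, but say that native timing remains unresolved. Excess fusion protein can occupy centrosomes at stages when the native protein does not. Separately, your antibody might bind a permanent centrosomal component that migrates with the phosphatase, which affinity purification would not necessarily prevent. Two unrelated errors would then produce matching pictures.

To resolve it, insert mNeonGreen at the phosphatase's own locus and verify the insertion by genomic PCR. Compare growth and mitotic duration with unedited cells. Add a red tubulin marker, film gently from interphase through division, and record when the spot appears and disappears in each cell. A scarce protein may need two tandem copies of the fluorophore. A stronger promoter would bring back the original problem.

As a check, the percentage of positive cells in an unsynchronized dish should approximate the percentage of the cycle spent positive. Favor a healthy knock-in if results conflict, describing negative stages as "not detectable." Cross-reaction remains only a possibility until tested, so see whether staining survives depletion of the phosphatase.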